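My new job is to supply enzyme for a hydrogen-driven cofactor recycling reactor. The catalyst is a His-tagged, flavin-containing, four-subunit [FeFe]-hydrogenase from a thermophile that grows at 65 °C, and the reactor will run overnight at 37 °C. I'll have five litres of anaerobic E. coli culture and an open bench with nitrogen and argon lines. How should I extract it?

A night of warmth is the obvious concern, but 37 °C is far below this enzyme's native temperature.

What bothers me is that I'd be delivering milligrams to people who need turnover. Whenever purification depends on one property and usefulness on another, an early step can ruin the product without spoiling the harvest.

Here that step is lysis. I'd instinctively use a capped tube of B-PER to exclude air, but that route can give a complex that binds nickel and barely works. We could end up loading forty times too much, or abandoning the reactor. This is established for just one enzyme, and nobody knows whether to blame detergent, oxidation or lost cofactor, so I should copy the successful procedure whole.

That means sonicating in 50 mL of Tris loading buffer with 1 mM DTT and 2 mM FMN. Saturating buffers with nitrogen and flushing samples with argon is enough to obtain active enzyme. I'll give 20 minutes of 5-second pulses at 20% amplitude, with equal rests, below 10 °C. Some relatives reportedly fade faster without fresh dithionite, so I'll check resin compatibility and try it both ways. Before handing anything over, I'll measure benzyl viologen reduction per milligram, then test the reactor's actual cofactor.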